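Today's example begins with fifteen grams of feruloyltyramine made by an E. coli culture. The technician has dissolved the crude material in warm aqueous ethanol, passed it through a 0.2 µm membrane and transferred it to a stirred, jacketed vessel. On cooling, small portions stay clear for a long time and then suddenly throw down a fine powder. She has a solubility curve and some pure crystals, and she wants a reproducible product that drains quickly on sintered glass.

She should seed it, as any crystallization handbook would advise. You may remember a warning attached to this compound. When it precipitates in a live culture during feeding, added seeds can make the broth clog a coarse filter, so there we start unseeded. But look at what is in her vessel. It is a clear, membrane-filtered solution, with no cells making product and none that must pass through the cake. She sets the supersaturation with the jacket. This is ordinary cooling crystallization, and her sudden shower of powder is the problem that seeding usually solves.

First, she measures the concentration and reads the saturation temperature from her curve. She holds the solution five to ten degrees above that temperature until everything is dissolved.

Second, she cools to a few degrees below saturation, staying above the temperature at which her small portions turned cloudy. In this range, seeds survive and grow while spontaneous nucleation is slow.

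Third, she adds pure, sieved crystals at about 1% of the expected product mass, slurried in a little saturated solution. She stirs just fast enough to suspend them and holds for thirty to sixty minutes, checking that they have not dissolved.

Fourth, she cools slowly, starting at around 0.1 °C per minute. This lets the existing surfaces take up material as the solubility falls. A sudden haze means that new nuclei have formed, so she should rewarm slightly to dissolve the fines and resume more gently.

Fifth, she holds at the final temperature until the dissolved concentration stops falling. She then vacuum-filters, washes with a little cold solvent mixture and dries to constant weight.

Finally, she subtracts the seed mass when calculating recovery, assays the mother liquor and checks purity by mass. She also records the filtration time, which will guide any adjustment of seed dose or cooling rate in the next batch.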